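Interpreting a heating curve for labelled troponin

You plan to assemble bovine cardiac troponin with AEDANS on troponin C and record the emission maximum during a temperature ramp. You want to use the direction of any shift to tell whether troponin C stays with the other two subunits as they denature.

The customary rule assigns blue shifts to burial and red shifts to dissociation, but it assumes a free-subunit spectrum that has not been measured. On the myosin essential light chain, AEDANS is about 5 nm bluer when the chain is free. Troponin may behave differently, so establish the direction for your own conjugate.

1. Remove leftover dye. Its red emission can disguise a blue free subunit.
2. Collect replicate spectra of labelled troponin C and unheated complex at one temperature, using the same site and buffer, including calcium.
3. Put troponin C through the ramp alone, comparing it with the unheated complex throughout.

If the lone subunit always matches the complex or lies to its red, dissociation by itself cannot produce a blue step. Investigate burial or aggregation.

If it lies to the blue anywhere, dissociation becomes a candidate alongside burial. Attribute the step to dissociation only if another technique shows enough subunit leaving at the right moment. Failing that, record a heat-induced change near the probe and list both possibilities.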